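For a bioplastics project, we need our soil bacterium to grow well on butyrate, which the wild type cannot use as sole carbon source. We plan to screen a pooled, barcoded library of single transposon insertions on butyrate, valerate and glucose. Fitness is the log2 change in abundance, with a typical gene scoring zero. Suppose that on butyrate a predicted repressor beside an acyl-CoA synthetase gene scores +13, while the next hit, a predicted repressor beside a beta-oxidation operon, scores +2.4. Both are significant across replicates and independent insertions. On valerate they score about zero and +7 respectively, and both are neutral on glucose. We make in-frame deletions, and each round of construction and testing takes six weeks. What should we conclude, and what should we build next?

A score of +13 is roughly 8,000-fold enrichment, against about fivefold for +2.4, so the obvious move is to delete the first repressor and ignore the second. It is worth asking what else could produce that ranking.

A chance mutation hitchhiking with one barcode would not recur across independent insertions. A general growth advantage should have appeared on glucose. Transcription out of the transposon could activate the neighboring synthetase, but agreement among insertions and the repressor annotation make simple derepression more likely. I am fairly confident that the first deletion will permit growth.

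Would it permit good growth, though? The typical mutant cannot grow on butyrate at all, so even a slow grower can earn an enormous score. The number does not show that the remaining pathway is running at capacity.

Now consider the weak hit. It could be unimportant for butyrate, perhaps just feeding on products released by the winners. But it would score equally weakly if it controlled an important downstream step while the cell still lacked enough synthetase to activate butyrate. Every mutant carries one insertion, so the screen never tests the second repressor with that entry block removed.

Valerate helps here. The +7 suggests that losing the second repressor opens useful oxidation capacity for a closely related acid, which apparently gets activated without help from the first mutation. The neighboring genes fit that picture, with one locus supplying butyryl-CoA and the other consuming it. The operon might prefer longer substrates, or become induced anyway once butyryl-CoA accumulates, so a combined benefit is a reasonable bet rather than a certainty. Still, discovering the need for it only after testing the single deletion would cost another six weeks.

My reading is that the first repressor controls entry into butyrate metabolism and the second may limit the rate afterward. Build the double deletion now, making the first repressor deletion as its intermediate and moving on without waiting for growth results. Then compare both strains in pure culture on butyrate, and keep the double if it grows better.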